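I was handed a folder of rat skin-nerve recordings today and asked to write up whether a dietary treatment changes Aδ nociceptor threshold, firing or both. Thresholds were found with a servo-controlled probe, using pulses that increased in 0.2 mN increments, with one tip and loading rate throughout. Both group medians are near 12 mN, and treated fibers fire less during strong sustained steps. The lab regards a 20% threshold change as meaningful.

I should first compare the spacing of the test forces with the shift we care about. Twenty percent of 12 mN is 2.4 mN, which spans twelve of these increments.

Matching medians would worry me if they came from von Frey filaments. Those are spaced roughly twofold and applied by hand, so a sizable rise can disappear into one filament value and masquerade as reduced gain. In that case I would want the force at the first spike on a continuous, controlled ramp.

Here rounding is at most 0.2 mN, and a machine applied the force identically in both groups. A meaningful shift has no gap to hide in, so I will use the thresholds as recorded and request no new experiments.

I'll calculate the treated-to-control threshold ratio with its confidence interval and compare the force-response curves as usual. If the interval excludes a 20% change and the firing reduction holds up, I'll write that the diet reduces suprathreshold firing with threshold preserved. If it is wide, I'll report that uncertainty.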